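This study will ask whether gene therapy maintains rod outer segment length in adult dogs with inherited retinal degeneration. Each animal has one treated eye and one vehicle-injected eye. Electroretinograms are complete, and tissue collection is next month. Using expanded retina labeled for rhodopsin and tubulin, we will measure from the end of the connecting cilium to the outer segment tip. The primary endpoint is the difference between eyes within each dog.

Both eyecups will receive 4% paraformaldehyde for 3 hours, followed by 2% for 24 hours. The 15-minute fixation customary for mice damages canine outer segments, which could mimic degeneration or obscure rescue. Prolonged fixation retains their shape better while allowing approximately fourfold expansion. Before calculating paired differences, we will correct lengths for expansion and inspect rhodopsin labeling against unexpanded sections from each eye. Normal ciliary tubulin will not count as evidence of preservation. Support for this schedule is limited and largely visual, so every eye will undergo this check.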